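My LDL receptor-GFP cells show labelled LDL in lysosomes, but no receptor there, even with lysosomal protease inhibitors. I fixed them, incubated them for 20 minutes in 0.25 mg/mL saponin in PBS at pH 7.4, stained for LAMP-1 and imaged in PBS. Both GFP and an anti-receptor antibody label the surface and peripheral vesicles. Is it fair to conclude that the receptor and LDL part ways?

**Best answer:** Yes, that is a fair reading. Missing GFP can mislead in live cells or fixed, unpermeabilized ones, where lysosomal acidity may keep the tag dark. Your staining procedure already opened the membranes with saponin at pH 7.4, and you imaged in neutral buffer, so trapped acid cannot explain the absence. The antibody and inhibitor results also argue against a digested tag. Quantify colocalization as usual, and report that the receptor was not detected in LDL-positive lysosomes of permeabilized cells, consistent with the two separating earlier.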